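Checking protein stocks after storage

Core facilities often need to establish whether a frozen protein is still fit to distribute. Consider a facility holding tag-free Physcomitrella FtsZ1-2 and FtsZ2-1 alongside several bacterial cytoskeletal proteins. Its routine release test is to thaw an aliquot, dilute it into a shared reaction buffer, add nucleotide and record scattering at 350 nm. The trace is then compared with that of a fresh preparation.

The moss proteins need their own buffer. Neutral pH or elevated salt aggregates them, so a conventional test can ruin a sound aliquot. Keep stocks alkaline, and dilute them to 7.5 µM in sodium-free 37.5 mM glycine (pH 10, set with KOH), 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Run paired samples at 25 °C, giving only one 5 mM GTP. Because aggregates also scatter, verify that only this sample contains filaments. The recipe rests on limited evidence, so validate it with fresh protein before judging stored lots.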